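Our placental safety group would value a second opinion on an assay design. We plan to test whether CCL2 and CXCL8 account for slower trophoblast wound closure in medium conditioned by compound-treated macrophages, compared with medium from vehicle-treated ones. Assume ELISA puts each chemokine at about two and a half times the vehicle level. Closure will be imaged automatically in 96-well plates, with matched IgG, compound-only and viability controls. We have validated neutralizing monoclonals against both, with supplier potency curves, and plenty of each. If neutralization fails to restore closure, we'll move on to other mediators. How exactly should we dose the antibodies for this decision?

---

My first instinct is to use a large excess of antibody, since incomplete neutralization would make a negative result meaningless. But the hypothesis concerns a rise of two and a half times, and vehicle medium already contains both chemokines. Saturation would take them toward zero, which is a different condition from the one we want to restore.

That matters because CCL2 and CXCL8 can both support trophoblast migration, and chemokine responses are often bell-shaped. The vehicle level could help closure while the raised level slows it. Removing everything might then leave closure just as slow, and the real mediators would be discarded. Matched IgG, compound-only and viability controls cover nonspecific antibody effects, carryover and cell death, but none would expose this overshoot. I can't say that it will happen, but it is plausible enough to undermine a single high dose.

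Returning to baseline means neutralizing about 60 percent of each chemokine. Supplier curves can only locate that roughly, because potency depends on ligand concentration and the assay used, and an ordinary ELISA may not distinguish free from antibody-bound chemokine. With ample antibody and automated plates, bracketing the target is cheap.

I would therefore run a crossed titration, with each antibody at zero and seven twofold to threefold steps, centred on the estimated dose for 60 percent neutralization at the measured concentration and extending to saturation. The grid covers each alone and both together. I would preincubate for about an hour, keep total IgG constant, and replicate across macrophage preparations. My one added precaution is to run the same grid in vehicle medium, which will show whether losing baseline chemokine itself slows closure.

Reproducible rescue at intermediate doses would support the hypothesis even if it vanishes at saturation. I would move on only if no part of the grid narrows the gap by improving closure in the treated medium.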